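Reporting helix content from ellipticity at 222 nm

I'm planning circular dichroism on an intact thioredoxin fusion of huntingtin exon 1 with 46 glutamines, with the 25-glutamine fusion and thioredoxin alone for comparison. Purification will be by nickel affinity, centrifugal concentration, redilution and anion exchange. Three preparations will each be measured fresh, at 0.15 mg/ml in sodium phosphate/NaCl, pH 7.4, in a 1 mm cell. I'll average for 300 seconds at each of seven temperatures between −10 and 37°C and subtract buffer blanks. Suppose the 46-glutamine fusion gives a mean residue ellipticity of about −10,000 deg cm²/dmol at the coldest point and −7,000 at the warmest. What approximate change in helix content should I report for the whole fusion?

Consider what a fusion molecule goes through before you read it. It is briefly crowded in the concentrator, diluted again, passed over an anion exchanger and then held at roughly 5 to 6 µM. Seven readings take 35 minutes, so with equilibration it spends perhaps one or two hours in the cell, only part of that warm.

Its 46 glutamines could promote self-association along the way, making the signal reflect oligomers. However, thioredoxin remains attached and strongly slows aggregation, while dilution and ion exchange should reduce any carryover from the concentrator. To explain a 30% signal loss, a substantial share of the protein would have to change state or leave solution during the run. That is unlikely for fresh, intact fusion at this concentration. Recovery of the signal on returning to the starting temperature, with the same curve at a lower concentration, would confirm it.

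At −10°C the molecule is in supercooled buffer. Ice would concentrate both protein and salt, but it would also cause an obvious jump in scattering and detector voltage. While the sample stays liquid, phosphate holds the pH nearly steady and thioredoxin should remain folded.

The conversion itself is less certain. A full helix gives roughly −35,000 to −40,000 deg cm²/dmol, so your difference of 3,000 corresponds to about 8 percentage points. The helix and coil reference signals both vary with temperature, and allowing for this could give roughly 5 to 10 points, which affects the precision but leaves the conclusion intact.

I would report an estimated fall of about 8 percentage points in whole-fusion helix content on warming, from roughly 27% at −10°C to 19% at 37°C, stating a full-helix reference of −37,000 and a coil reference of zero. That is equivalent to about 20 residues in a fusion of around 250. Your thioredoxin-only measurement will show how much of the change lies outside the tag.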